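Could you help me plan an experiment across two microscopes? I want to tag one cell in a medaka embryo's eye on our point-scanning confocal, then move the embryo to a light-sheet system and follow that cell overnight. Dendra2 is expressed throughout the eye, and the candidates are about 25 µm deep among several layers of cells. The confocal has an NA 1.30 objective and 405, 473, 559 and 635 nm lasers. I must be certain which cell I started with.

Red signal appears wherever conversion light acts, and 405 nm light acts throughout its cone, tagging other layers. Primed conversion requires two colors and narrows the zone to roughly 4–8 µm on your unmodified confocal.

Through the NA 1.30 lens, apply 473 nm at 2–4 µW together with 635 nm at 1–2 mW, measured at the sample. Scan a 4–5 µm circle inside the cell at 2 µs per pixel for up to a minute. That thickness is a gel estimate, so verify one red cell in side views before transferring the embryo.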